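Deleting a domain is meant to reveal whether a protein needs it to bind DNA. However, a tag that spares the whole protein can impair the shortened one, probably by covering a secondary binding surface. The domain then looks essential when it isn't. More generally, material added near a working surface can interfere with it, and tolerance in one construct guarantees nothing about another.

**Exercise**

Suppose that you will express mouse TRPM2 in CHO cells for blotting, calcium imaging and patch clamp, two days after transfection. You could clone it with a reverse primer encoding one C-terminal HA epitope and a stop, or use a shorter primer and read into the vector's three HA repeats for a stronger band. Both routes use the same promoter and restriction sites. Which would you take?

**Solution**

The routes differ in how much foreign sequence adjoins a functional region, and more sequence offers more opportunity to obstruct it. The HA repeats match the tag on the DNA-binding protein, and the channel's C-terminal NUDT9H domain matches the vulnerable surface. Interference could make the mouse channel seem naturally sluggish. Unlike the DNA case, no deletion need be involved, so even the intact protein requires testing.

In human TRPM2 expressed in HEK-293 cells, triple HA almost abolishes H2O2 responses and greatly weakens ADP-ribose currents despite surface delivery, probably by perturbing NUDT9H. One copy largely restores both. For mouse TRPM2 in CHO cells, this is grounds for suspicion only.

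Take the first route, placing the stop immediately after the epitope. Then compare tagged, untagged and mock-transfected cells for H2O2 responses and for current density at 0.2 and 0.6 mM ADP-ribose, holding pipette calcium constant. Adopt the construct if it matches the untagged channel in both assays.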